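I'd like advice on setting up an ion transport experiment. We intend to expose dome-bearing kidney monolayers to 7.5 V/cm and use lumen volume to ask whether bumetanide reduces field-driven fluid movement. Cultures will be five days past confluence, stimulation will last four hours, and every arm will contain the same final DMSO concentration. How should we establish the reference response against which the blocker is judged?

Solvent effects come to mind first, but your matched DMSO takes care of those. The harder issue is that your reference may contain two opposing responses to one stimulus. Blocking the smaller of them makes the net change larger, so an effective inhibitor can look like an activator.

Here the field appears to draw fluid into domes while also making the surrounding cells travel as a sheet. The travel wins and the domes go down, probably through rim failure. If bumetanide cuts inflow, they could go down faster, and you might conclude that it enhances outward transport.

Your reference should be domes in a stalled monolayer, which inflate under the field. Establish the dose of the PI3K inhibitor LY294002 that brings flat-sheet velocity close to zero. Try about 25 µM, and don't raise it for safety, because 50 µM can reverse migration. Apply it from an hour before stimulation onward, with and without bumetanide, in both field and sham arms, keeping untreated controls alongside. Track the cells around each dome and apply one sham-derived speed cutoff to every arm. Among domes that pass, a bumetanide-sensitive component should appear as reduced inflation.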